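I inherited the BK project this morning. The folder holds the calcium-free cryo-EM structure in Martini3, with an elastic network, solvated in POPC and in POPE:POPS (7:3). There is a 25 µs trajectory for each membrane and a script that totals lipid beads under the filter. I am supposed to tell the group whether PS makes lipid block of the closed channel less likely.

Before trusting those totals, I need to count cavity water. Atomistically this pore usually dries, but the network may have held it wet. If so, I could be comparing a few visiting headgroups, whereas block means tails amounting to roughly five beads or more. Without water, occupancy could climb and any membrane difference could disappear.

So I need matched wet and dry runs. I'll strip the cavity water from one set and repel it with V = ½k(R − r)² inside a sphere centred on a pore-lining backbone ring, leaving lipids unaffected. I'll begin with R = 1.1 nm and adjust R and k until drying is confined to the cavity. Both sets need backbone restraints near 1 kJ/mol/nm² and an alignment check, which means rerunning the wet systems. Pure POPE goes in too, or I can't separate PS from PE.

After tens of microseconds per condition, spread over fresh builds, I'll present water, headgroup, tail and lipid counts, with a separate membrane comparison for each state. Calling wet an intermediate and dry fully closed is tentative, given how little evidence exists. I also can't infer how often the pore dries when I've forced it to.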